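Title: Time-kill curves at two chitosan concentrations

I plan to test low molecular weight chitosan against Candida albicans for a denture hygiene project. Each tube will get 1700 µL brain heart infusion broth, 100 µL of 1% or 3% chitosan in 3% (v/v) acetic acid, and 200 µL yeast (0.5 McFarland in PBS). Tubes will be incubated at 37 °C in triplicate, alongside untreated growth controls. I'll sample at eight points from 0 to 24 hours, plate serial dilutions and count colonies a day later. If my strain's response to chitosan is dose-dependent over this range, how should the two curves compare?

The twentyfold dilution gives 0.5 and 1.5 mg/mL chitosan, with roughly 100,000 to 500,000 yeast per mL. Coating that many cells should take well under a microgram of polymer per mL, so uptake will not exhaust either dose, although broth components will bind some.

The solvent deserves a check. Both treatments contain 0.15% acetic acid, about 26 mM, against roughly 15 mM phosphate plus the broth peptides. The pH should fall to somewhere around 5 to 6, leaving roughly 1 to 10 mM undissociated acid. That may slow Candida albicans but is unlikely to kill it, and the same amount is added at both doses. It mainly affects comparison with the untreated control.

Another question is whether the higher dose uses up the acid needed to keep it soluble and charged. The 3% stock has roughly 150 mM amino groups against 520 mM acid, which is ample. In the tubes, the extra 5 mM or so of amine should raise the pH by only a few tenths, leaving it below chitosan's pKa of about 6.4. The small loss of charge would not cancel a threefold dose increase.

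Given a dose-dependent strain, the curves should start together and then separate, with the 3% curve lying below the 1% curve. It should fall faster or further and regrow later, if at all, or simply rise less if the effect is only inhibitory. A 0.15% acetic acid control would show how much of the suppression belongs to chitosan itself.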